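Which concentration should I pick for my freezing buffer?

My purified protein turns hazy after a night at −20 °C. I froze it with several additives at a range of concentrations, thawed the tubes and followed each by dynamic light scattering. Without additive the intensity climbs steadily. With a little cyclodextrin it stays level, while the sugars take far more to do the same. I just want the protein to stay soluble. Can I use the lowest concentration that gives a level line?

Best answer: A post-thaw recording begins after the freezing damage is done, and its signal is dominated by the largest particles. If an additive only stops big aggregates from growing, the line can be level with nearly all the protein insoluble. Your recovery is still unknown, so measure it.

1. Freeze a dose series, with an additive-free tube, and keep a never-frozen reference. Start well below 1 mM and take sugars, polyols and cyclodextrin to tens or hundreds of millimolar, far past where the line levels. Keep polysorbate 80, if you try it, around 0.2–0.8 mM.
2. Thaw, centrifuge and read the supernatant's protein absorbance, A. The precipitated fraction is 1 − A/A₀, where A₀ belongs to the never-frozen reference. Choose the additive and dose that bring this to zero. This is the deciding step. A benchtop spin may remove less than an ultracentrifuge and so understate the loss.
3. Use your traces as a growth screen. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the additive-free rate, L the dose and h the steepness. L₅₀ halves the rate, but it is not a protective dose.
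4. Look at the earliest hydrodynamic radii. A stationary population near a micron means aggregates had already formed. Avoid number-weighted plots, which favor small particles even in badly precipitated samples.
5. Examine the survivors by sedimentation velocity, calorimetry or circular dichroism. Soluble protein may be wrongly assembled, and a missing melting transition means folded protein was lost. Activity needs its own assay.

Preventing precipitation can take tens of times the dose that levels the trace, and your additives may change rank. Low doses do help some proteins, but the evidence covers too few to predict yours. Repeat the series for each protein and stress.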